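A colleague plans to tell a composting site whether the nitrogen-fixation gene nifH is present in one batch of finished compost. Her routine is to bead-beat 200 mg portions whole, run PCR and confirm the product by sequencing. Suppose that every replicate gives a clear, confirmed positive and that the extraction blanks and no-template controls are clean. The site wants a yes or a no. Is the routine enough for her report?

The extraction step deserves a look, because lysing compost whole can sacrifice yield. Bacteria that have just been added give up more intracellular DNA, on average, when they are first washed off, pelleted and then bead-beaten with the solids restored. This would be worth exploring if she needed to estimate abundance, or if a faint or negative result left the answer in doubt. Even then, she would need to compare native 16S yield with that of washed compost lysed whole, since experience differs from lab to lab and the benefit is not established for resident bacteria.

Her client, however, asks only whether the gene is there. Confirmed positives with clean controls settle that. DNA left behind in the compost cannot undo a detection, and recovering several times as much would produce the same yes. It also makes no difference to this question whether the gene came from intact cells or from free DNA.

I approve the plan as written. She should keep her extraction and report that nifH is present in the batch.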